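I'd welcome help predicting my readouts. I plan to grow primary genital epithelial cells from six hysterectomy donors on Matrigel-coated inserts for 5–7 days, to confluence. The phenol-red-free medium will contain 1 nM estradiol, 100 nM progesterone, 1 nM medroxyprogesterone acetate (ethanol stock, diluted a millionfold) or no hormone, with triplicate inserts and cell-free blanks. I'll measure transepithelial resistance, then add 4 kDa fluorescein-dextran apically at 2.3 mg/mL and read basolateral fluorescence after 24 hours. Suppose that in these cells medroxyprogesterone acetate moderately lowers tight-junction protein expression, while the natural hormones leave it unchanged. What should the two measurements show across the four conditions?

Your two readouts probe the route between cells in different ways: resistance reflects ion passage, while 4 kDa dextran reports leakage of larger solutes. A moderate loss of junction proteins should usually affect both, provided the conditions are otherwise comparable.

One possible mismatch is ethanol, if the hormone-free wells receive none. A millionfold dilution gives 0.0001%, or roughly 17 µM, which is thousands of times below the concentrations that typically loosen epithelial barriers. It won't explain a difference. Matrigel and the filter also add resistance, but they are common to all conditions, and subtracting a coated cell-free blank at the same temperature handles that contribution adequately.

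The more relevant question is whether 24 hours lets dextran equilibrate and erase the difference. Assuming a 0.33 cm² insert, 0.2 mL apically and a permeability of 10⁻⁷ to 10⁻⁶ cm/s, roughly 1–15% of the dose would cross. That leaves plenty of room to see an increase. The cell-free blanks may approach equilibrium, so treat them as a ceiling, and dilute samples into the linear range of your fluorescence standards.

Expect medroxyprogesterone acetate to give lower blank-corrected resistance and higher basolateral fluorescence than the hormone-free control. Estradiol and progesterone should both stay close to that control on each measure, with higher resistance and less leakage than the medroxyprogesterone acetate inserts. The effect should be a partial weakening, with the monolayer still much tighter than a blank, and the two percentage changes needn't match. Baselines will differ among your six donors, so the pattern will be clearest against each donor's own control.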